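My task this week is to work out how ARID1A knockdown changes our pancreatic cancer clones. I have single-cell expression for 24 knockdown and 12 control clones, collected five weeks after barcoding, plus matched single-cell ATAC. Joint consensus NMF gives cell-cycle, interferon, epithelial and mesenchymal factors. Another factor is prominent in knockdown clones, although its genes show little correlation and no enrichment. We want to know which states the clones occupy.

Cells can load on the same factor while barely resembling each other, because each may express a different handful of its genes. Naming this one as a state could invent uniformity, and dropping it could erase the commonest response.

I will measure median pairwise cell correlation over its top 20 genes, among the top 5% of cells with nonzero usage. For clones of 20 or more cells, I will also calculate the Spearman correlation between median usage and median distance to the clone centroid in 30 principal components.

Neither number means much without a null. I will shuffle genes independently across cells 30 times, refit at the same rank, and score the resulting factors, keeping the observed dispersions. Variability predicts lower similarity and a stronger dispersion association than those factors show.

If the associations survive depth matching, hold within knockdown clones, and are backed by ATAC peak entropy, I will call these cells heterogeneous. Another line might reproduce the behavior with other genes, or lack it. None of this would show that variability drives adaptation.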